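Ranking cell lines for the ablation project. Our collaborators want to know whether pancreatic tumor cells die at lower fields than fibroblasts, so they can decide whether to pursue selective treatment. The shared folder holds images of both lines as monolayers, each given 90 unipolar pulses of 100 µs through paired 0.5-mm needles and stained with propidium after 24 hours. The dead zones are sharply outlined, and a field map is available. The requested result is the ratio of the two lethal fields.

1. Repeat the exposures with a wider cathode and staining at 2–4 hours. By 24 hours, detachment and repopulation can shrink a lesion without spoiling its outline. Field varies roughly as 1/r, so losing a fifth of the radius adds about a quarter to the threshold. A line that fills gaps faster can therefore falsely appear resistant.

2. Build the probe with a 1.2-mm cathode and 0.5-mm anode, spaced 2.2 mm between centers. At about 100 µs and above, lethal trains can cover a thin cathode with gas, unpredictably changing the field at both needles. Do not assume this cancels in a ratio.

3. Verify both precautions, because experience elsewhere is mixed and the dimensions and cutoff are provisional. Look for bubbles at your highest setting. For each line, stain separate wells at intervals through 24 hours, longer if death is slow, and select the time when lesions peak after resealing. Uptake in the first minutes includes survivors.

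4. Model the electrodes, well, and liquid depth at 1 V, since all shape the field. Extract values at cell height, about 5 µm.

5. Buffer the medium with 25 mM HEPES to limit pH shifts. Pulse to place the border 0.3–1 mm from the electrode, then add propidium at the selected time.

6. Record the distance r from the anode center to the border, at right angles to the electrode axis. Peeling makes the cathode side unreliable.

7. Multiply the applied voltage by the modeled field per volt at r to obtain each threshold. Confirm it at a second voltage, since a true threshold stays constant as the border moves. Use a thermochromic sheet beneath the tips to detect heating.

8. Divide the fibroblast threshold by the tumor threshold. A ratio reliably above one supports selectivity for that pulse duration, count, and rate, pending validation in tissue.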